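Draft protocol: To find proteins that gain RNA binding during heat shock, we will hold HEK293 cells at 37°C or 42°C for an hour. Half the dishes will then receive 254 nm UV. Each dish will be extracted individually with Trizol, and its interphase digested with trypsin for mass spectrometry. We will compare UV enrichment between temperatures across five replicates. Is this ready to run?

Comments: The draft counts everything recovered in a fraction as one kind of material, once a blank is allowed for. That overestimates the material whenever other contributions are larger in the sample than in the blank. In assays of glycolytic capacity, for instance, drug-treated cells appear to acidify their medium even without sugar, probably through measurement error or another acid source, and cell-free blanks miss it.

Here the extra contribution is uncrosslinked protein, whose recovery at the interphase is known to rise with UV. Individually extracted controls underestimate it in all five replicates, so enrichment overstates binding, and a change in carryover could pass for a heat-shock response. Please revise as follows.

1. At each temperature, mix equal amounts of SILAC-labeled irradiated and unirradiated cells before extraction, so that they share one background.
2. From each protein's irradiated (CL) and unirradiated (nCL) intensities, calculate the bound-to-free ratio, (CL − nCL)/(2 × nCL). Require a value above 3 before comparing temperatures.
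3. Reserve material before adding trypsin, and immunoblot equal aliquots with and without RNase. Claim binding only where RNase strengthens the band at the protein's normal mass.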